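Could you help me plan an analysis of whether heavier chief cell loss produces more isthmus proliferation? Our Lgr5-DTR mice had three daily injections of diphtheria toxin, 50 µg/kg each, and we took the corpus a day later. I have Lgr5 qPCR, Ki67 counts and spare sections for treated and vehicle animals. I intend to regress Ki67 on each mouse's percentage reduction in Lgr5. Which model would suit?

Change the predictor before choosing a model. On this schedule, Lgr5 may not fall at all despite nearly total chief cell loss, apparently because surviving gland and isthmus cells upregulate it. In situ hybridization shares that problem.

Stain your spare sections for gastric intrinsic factor (GIF) and count positive cells in vertical glands from matched regions. Calculate each mouse's depletion as 1 − (GIF+ cells per gland ÷ vehicle mean), then plot Ki67 against that. Reports on Lgr5's behavior are sparse and mixed, so also check your qPCR against those counts.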